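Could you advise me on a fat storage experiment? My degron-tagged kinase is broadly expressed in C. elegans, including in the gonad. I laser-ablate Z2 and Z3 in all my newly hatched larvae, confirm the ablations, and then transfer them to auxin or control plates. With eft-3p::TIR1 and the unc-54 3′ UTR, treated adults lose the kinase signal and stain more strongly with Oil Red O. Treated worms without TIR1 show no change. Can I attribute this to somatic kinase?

Ablating Z2 and Z3 removes the germline precursors, so your worms have no germ cells during treatment. In intact animals, this driver can also deplete germline protein. Reports are limited and mixed, so there you would check germ cell levels and compare germline-only with single-tissue depletion. Here, only somatic kinase is available to degrade.

Go ahead as planned. Quantify staining across independent batches, keeping your equally ablated controls matched for age. You can conclude that somatic kinase limits fat storage in animals lacking a germ line.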